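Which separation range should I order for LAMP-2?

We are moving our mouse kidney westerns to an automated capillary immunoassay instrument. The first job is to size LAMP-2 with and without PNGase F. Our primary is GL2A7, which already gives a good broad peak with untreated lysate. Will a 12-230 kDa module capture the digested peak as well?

That range is fine, but you will probably get a flat trace with that primary. GL2A7 tends to lose its mouse LAMP-2 signal on westerns after PNGase F. Your instrument also detects denatured protein by antibody binding, so plan for the same problem.

Add an antibody validated against deglycosylated mouse LAMP-2 to your order. A cytoplasmic tail antibody is worth trying if it matches your isoform. At 0.11 kDa per mature residue, plus leftover O-glycans, the product should be around 40-50 kDa, although capillary sizing can differ from gel sizing.

On the first plate, run digested lysate and a no-enzyme aliquot that received the same heating and incubation. Test both with each LAMP-2 antibody. Reports on GL2A7 are few and inconsistent, so you need this check on your own system. Include capillaries for LAMP-1 with C54H11 too.

If LAMP-1 shifts strongly and the no-enzyme peak looks normal, a missing GL2A7 peak suggests failed recognition. A peak from the second antibody confirms it, and that is the one to size.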